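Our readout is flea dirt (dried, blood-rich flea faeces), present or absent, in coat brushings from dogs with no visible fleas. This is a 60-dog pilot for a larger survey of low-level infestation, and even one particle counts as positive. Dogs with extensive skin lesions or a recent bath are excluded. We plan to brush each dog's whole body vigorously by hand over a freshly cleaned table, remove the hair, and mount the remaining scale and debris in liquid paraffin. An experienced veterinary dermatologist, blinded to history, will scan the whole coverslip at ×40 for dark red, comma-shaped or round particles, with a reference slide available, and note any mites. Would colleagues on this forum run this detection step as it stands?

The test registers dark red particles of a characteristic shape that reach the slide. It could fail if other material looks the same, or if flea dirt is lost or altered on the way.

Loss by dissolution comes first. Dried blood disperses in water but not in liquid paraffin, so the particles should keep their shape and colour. Surviving in oil does not guarantee being recognised there, however. Dogs without visible fleas may yield only one or two fragments, surrounded by scale and perhaps lacking the typical shape. The issue is whether a test that responds to their blood pigment would find samples that a search by shape passes over.

First principles leave that open, and a microscope might well seem the more sensitive tool. Experimental results point the other way: wet blotting paper tends to give more positives in dogs, chiefly when dirt is scarce. A spreading stain may simply be harder to overlook, although that explanation is unproven. The comparative evidence is modest, and each method catches some samples the other misses.

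The step should therefore be changed. Each dog's debris should be divided while dry, with half mounted in paraffin for dirt and mites. The remainder is scattered on white blotting paper, given three drops of water, left to dry for ten minutes and inspected for reddish halos. A halo or a characteristic particle makes the dog positive.

Since scabs can also colour the paper, a dog positive only on that test should be checked for scratched skin. Tallying the disagreements across the 60 dogs will show what the addition contributes before the larger survey.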